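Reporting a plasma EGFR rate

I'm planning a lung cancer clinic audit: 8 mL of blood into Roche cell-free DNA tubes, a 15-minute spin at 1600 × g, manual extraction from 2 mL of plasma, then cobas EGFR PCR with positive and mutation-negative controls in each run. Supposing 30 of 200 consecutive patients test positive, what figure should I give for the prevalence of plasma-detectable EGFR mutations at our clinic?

The calculation is 30 divided by 200, provided the workflow gives trustworthy calls. One possible concern is that tube preservative remains in the plasma and could reduce extraction or inhibit PCR. However, these tubes are designed for cell-free DNA testing, and binding and washing remove soluble additives before amplification. The cobas test also has an internal control in each reaction, so substantial inhibition should produce an invalid result. Preservative is unlikely to create the specific mutations being tested, and it would have to hide about a quarter of true positives to turn 20% into 15%. There is no good reason to expect that here.

Some tumours shed too little DNA to be detected, which would matter considerably for estimating tumour mutation prevalence. It does not bias the stated quantity, which is plasma-detectable mutations, and consecutive recruitment suits a clinic-level estimate.

The figure to report is 15% (30 of 200), with a 95% Wilson confidence interval of approximately 11% to 21%, assuming all 200 results are valid. It should be described as the prevalence of EGFR mutations detectable in plasma by cobas among consecutive clinic patients, alongside their stage and treatment status.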